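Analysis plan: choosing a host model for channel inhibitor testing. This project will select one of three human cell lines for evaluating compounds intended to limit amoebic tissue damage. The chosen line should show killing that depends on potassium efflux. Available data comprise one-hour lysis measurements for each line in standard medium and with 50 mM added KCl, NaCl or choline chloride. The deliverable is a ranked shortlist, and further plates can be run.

Ranking will use shifts in half-inhibitory concentration (IC50). The existing measurements cannot exclude a line, because both control salts can suppress most killing at 50 mM and mask selectivity. Each line will receive doubling doses of every salt, spanning approximately 1.5 to 50 mM added cation, with potassium sulfate included at matched potassium. We will calculate IC50(control)/IC50(KCl) for both controls, since their order can differ between cell types. Lines will advance to host channel validation if both ratios have confidence intervals above one and the potassium salts agree, ranked by their smaller ratio.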